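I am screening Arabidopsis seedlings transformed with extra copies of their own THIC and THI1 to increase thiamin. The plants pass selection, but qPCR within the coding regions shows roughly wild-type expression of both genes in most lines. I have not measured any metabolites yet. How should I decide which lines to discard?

Discard none yet, because those lines could hold over tenfold more free thiamin. Your primers also count native transcripts, which apparently fall as the pathway strengthens, even for THI1, which lacks THIC's riboswitch. Amplify a transcribed, construct-specific region of each transgene, with wild type as the negative control and a weak confirmed overexpressor as calibrator. From the same plates, quantify thiamin and its monophosphate and pyrophosphate individually by LC–MS/MS. Suspect silencing only when transgene RNA is absent and metabolites look normal. The repression is inferred, and native-only untranslated-region primers can check it.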